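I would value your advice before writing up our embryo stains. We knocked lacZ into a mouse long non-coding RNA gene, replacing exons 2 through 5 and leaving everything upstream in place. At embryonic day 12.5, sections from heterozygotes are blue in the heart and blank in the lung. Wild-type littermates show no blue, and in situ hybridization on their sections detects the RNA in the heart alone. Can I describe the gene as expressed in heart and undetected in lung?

Blue cells appear where the locus drives lacZ and the enzyme cleaves X-gal. Blank tissue can mislead when a replacement starts in exon 1, as with the near-complete Hotair allele, possibly because early regulatory or splicing elements are lost. Direct evidence for that failure comes from just one gene. Your allele keeps exon 1 and the first intron, and it agrees with the RNA, so the ordinary reading holds. Show the stain beside the wild-type control and the hybridization, and report cardiac expression with none detected in lung at this stage.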